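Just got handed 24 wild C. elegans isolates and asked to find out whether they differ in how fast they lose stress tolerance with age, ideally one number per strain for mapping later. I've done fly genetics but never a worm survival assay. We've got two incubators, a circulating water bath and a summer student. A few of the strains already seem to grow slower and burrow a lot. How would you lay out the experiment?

I'd measure heat survival at adult days 1, 4 and 7, and use each strain's slope against age as the trait. Tolerance can rise before it falls, which would make that slope misleading. This varies between labs and assays, so check the ages in your pilot.

Freeze the isolates first, then grow them unstarved at 20°C for three generations. Synchronize by timed egg lay and count age from L4, so slow growers aren't tested younger. Transfer daily during laying, avoiding FUdR because it alters stress resistance. Unscratched plates with 3% agar reduce burrowing. Record missing worms separately from deaths, and start with twice what you need.

Pilot N2 and three isolates on days 1, 4, 7 and 10 by submerging sealed plates at 35°C for two to eight hours. Score touch response after 24 hours at 20°C, then choose four durations that bracket 50% survival across ages. If tolerance peaks after day 1, shift your three ages to start there. Use about 25 worms per duration, strain and age, in three independent replicates. Run randomized blocks of six strains plus N2, with coded plates, using one incubator for aging and the other for recovery. That's about 1,000 assay plates, so spread out the blocks if the student is working alone. Drop the middle age only if all pilot strains decline steadily.

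Estimate the exposure that kills half by logistic regression, then fit its logarithm against age, accounting for block and checking each strain for an early rise. This measures proportional decline, but keep starting tolerance as a separate trait. Twenty-four strains can establish heritability but are too few for most association mapping, so plan to cross the extremes.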